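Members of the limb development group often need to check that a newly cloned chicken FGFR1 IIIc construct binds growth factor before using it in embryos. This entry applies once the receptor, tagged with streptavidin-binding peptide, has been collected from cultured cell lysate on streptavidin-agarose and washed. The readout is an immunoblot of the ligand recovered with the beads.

1. Choose FGF2, although it is more basic. FGF1 can attach to the resin itself and make an inactive construct look functional.
2. Incubate receptor beads and an equal volume of plain beads with 5 µg FGF2 each for one hour at 4°C. The plain beads reveal background.
3. Remove loose ligand with lysis buffer containing 0.3% Nonidet P-40, then PBS, before eluting and blotting.
4. Accept binding only when receptor beads retain far more FGF2 than plain beads, because these conditions have had little testing.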